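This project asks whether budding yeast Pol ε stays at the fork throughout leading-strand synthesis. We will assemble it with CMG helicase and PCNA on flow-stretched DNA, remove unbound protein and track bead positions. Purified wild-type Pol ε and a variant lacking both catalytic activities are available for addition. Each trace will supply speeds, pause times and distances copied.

Distances copied depend on helicase stability as well as polymerase retention. Because Pol ε binds CMG, the inactive variant might stabilize forks, although this remains a hypothesis. We will therefore compare uninterrupted runs with no addition and with equimolar active or inactive enzyme, instead of relying on inhibition alone. Similar gains with both proteins will suggest a noncatalytic effect. Shorter runs with inactive than active protein will suggest exchange, but displacement requires a fall below the no-addition control, since filling a vacancy cannot shorten a finished run. Lifetimes measured without CMG will not count as evidence.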